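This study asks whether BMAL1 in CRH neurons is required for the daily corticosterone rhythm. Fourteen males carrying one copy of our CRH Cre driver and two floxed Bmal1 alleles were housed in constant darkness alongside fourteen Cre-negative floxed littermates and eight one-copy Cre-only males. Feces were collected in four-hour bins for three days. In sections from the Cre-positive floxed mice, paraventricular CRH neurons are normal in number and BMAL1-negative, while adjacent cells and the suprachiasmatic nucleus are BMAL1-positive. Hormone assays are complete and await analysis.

The conventional comparison of heterozygous Cre mutants with their Cre-negative littermates will be our primary analysis. That comparison misleads when a single Cre copy leaves BMAL1 in the target neurons, as can happen with Crh-IRES-Cre, and two copies are then needed. Laboratories differ on this, so each colony should be checked by staining. Our sections show that the protein is already gone from the intended cells, and no further breeding is required.

For every mouse and day, we will calculate relative amplitude by dividing mean corticosterone at circadian times 10–18 by that at 22–6, taking 12 as subjective dusk. Genotypes will be compared in a mixed model with mouse as a random effect. Peak clustering will be assessed by Rayleigh tests, using one circular mean per animal.

Cre-only males will be analyzed separately to detect effects of the driver. We will report differences with confidence intervals and interpret them, including a null result, as the outcome of a successful deletion. Conclusions will concern CRH cells generally, since the driver also acts outside the paraventricular nucleus.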